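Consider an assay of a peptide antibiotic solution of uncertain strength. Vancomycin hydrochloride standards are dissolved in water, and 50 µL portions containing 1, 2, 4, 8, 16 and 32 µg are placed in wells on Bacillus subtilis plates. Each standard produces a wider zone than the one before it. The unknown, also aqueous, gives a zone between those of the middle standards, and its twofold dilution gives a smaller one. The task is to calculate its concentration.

The standard treatment reads the unknown from a line of squared zone width against log dose, and its weakness is the assumption that more compound always gives more clearing. That can fail for hydrophobic peptides applied in organic solvent, whose zones may, on limited evidence, peak and then disappear at heavier loads. Here the antibiotic is dissolved in water, and the zones increase throughout the series. The ordinary calibration is appropriate.

For every well, calculate the width as w = (zone diameter − well diameter)/2. Fit w² = a + b log₁₀ M to the standards, where M is the mass in micrograms, and inspect the residuals for curvature. Insert the unknown's width to obtain M = 10^((w² − a)/b). Dividing by 0.050 mL gives its concentration in µg/mL.

Repeat the calculation for the diluted sample and multiply by two. The estimates should agree within the scatter of replicate plates. Report their mean with its uncertainty, using only readings that lie within the span of the standards.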